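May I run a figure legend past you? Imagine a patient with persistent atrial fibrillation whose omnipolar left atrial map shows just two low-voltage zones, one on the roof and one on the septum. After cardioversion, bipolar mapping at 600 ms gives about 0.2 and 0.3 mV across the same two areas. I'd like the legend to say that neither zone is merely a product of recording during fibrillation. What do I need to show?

Both zones stay below 0.5 mV during slow pacing, and that settles your point. Faster pacing becomes necessary when a zone goes missing at 600 ms and someone wants to dismiss it, but nothing goes missing here.

Place the two maps you have side by side, with matching views and colour scales. Outline the roof and septal zones, and label each panel with its rhythm and recording mode. Then write: "Both low-voltage zones seen during fibrillation persisted during pacing at 600 ms and were classified as fixed."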